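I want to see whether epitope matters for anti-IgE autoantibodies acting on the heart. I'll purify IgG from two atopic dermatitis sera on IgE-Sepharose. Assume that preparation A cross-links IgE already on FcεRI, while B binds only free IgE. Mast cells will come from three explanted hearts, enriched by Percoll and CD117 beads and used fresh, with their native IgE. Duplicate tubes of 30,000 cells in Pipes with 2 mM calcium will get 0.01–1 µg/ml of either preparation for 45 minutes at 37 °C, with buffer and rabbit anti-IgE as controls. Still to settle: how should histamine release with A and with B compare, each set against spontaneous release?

I start with the histamine in the granules. At roughly 3 pg per cell, each tube holds about 90 ng, so even a few percent release is measurable. Some will be lost during isolation, but that loss is shared by all tubes from one heart. Receptor-bound IgE dissociates slowly and should survive Percoll and beads, which the rabbit anti-IgE will confirm.

A can bridge that IgE, and with calcium at 37 °C, secretion should finish well within 45 minutes. B's epitope is unavailable on bound IgE. Could B capture shed IgE, or IgE leached from the column, and form activating complexes? Those would need to engage several vacant receptors, and with only traces of free IgE and an epitope hidden by receptor binding, I think that unlikely.

Once released, histamine leaves the granule matrix readily and stays in the supernatant. Uptake or breakdown would have to be extensive to hide a response, which is implausible with so few enriched cells. Unreleased histamine stays in the pellet, so I would express release against total content from lysed cells.

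I expect A to give concentration-dependent release above spontaneous, clearest toward 1 µg/ml and varying in size between hearts, while B stays at about the spontaneous level throughout.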